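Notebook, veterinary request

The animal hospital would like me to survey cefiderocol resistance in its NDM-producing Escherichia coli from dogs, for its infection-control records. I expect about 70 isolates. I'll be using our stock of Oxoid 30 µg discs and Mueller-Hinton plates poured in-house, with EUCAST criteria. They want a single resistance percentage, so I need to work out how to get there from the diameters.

I shouldn't just tally small zones. With some discs and agars, NDM-producing Enterobacterales often look resistant yet test susceptible by commercial microdilution, even below the area of technical uncertainty. I don't know whether my materials behave that way.

I'll run iron-depleted microdilution on 20–30 isolates below that area, plus those within it. If nearly all the smaller zones prove resistant, I'll validate further before relying on them. If several give susceptible MICs (≤2 mg/L), I'll send a few for reference testing and confirm every resistant or uncertain zone before calculating the percentage.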